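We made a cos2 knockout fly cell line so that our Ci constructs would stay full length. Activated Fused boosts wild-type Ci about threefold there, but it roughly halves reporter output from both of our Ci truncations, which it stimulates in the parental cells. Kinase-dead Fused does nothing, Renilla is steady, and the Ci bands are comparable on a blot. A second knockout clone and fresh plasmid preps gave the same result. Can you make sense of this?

My best bet is that both truncations have lost some Fused sites. Without Cos2, Fused still stimulates intact Ci but can inhibit Ci missing a site cluster, probably because Cos2 helps it work through an incomplete set. That applies to wing discs and needs checking in cultured cells. Map your endpoints against the sites, including S218, S286/T294, S1230 and S1382. If any are gone, change those to alanine in full-length Ci and test it in both lines, since truncations remove much else besides.

Your controls argue well against a clonal quirk, bad DNA or general toxicity, but the mechanism of the inhibition is unknown. I'd also consider these possibilities.

1. The truncations may be past their optimum. Without Cos2, more reaches the nucleus, and a further push from Fused could sequester coactivators. Stimulation should then return at lower Ci doses, which would also be your fix.

2. Phosphorylation may make them poorer activators or shrink the active nuclear pool, which a total lysate blot can miss. Inhibition should then persist at every dose. Compare nuclear fractions, then try alanine substitutions at the Fused sites they retain.

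3. They may compete with endogenous Ci, which the knockout would also stabilise. A weak activator released by Fused could displace a stronger one from the reporter. This only applies if your line expresses Ci (clone 8 does, whereas S2 essentially doesn't), and RNAi against a region absent from your constructs should remove it.

I'd start with one plate, titrating wild type and both truncations in threefold steps down to about a hundredth of your usual dose, with active or kinase-dead Fused, in both lines. Keep total DNA constant, include wells without Ci, and add a little Cos2 back to a parallel knockout set. Restored stimulation would confirm the dependence on Cos2, but use a few doses because excess Cos2 suppresses Ci. If lost sites are responsible, I'd expect Cos2 to restore stimulation where lowering Ci doesn't.

Plot Renilla-normalised activity as well as fold change, since a high knockout baseline could mean that the "halved" value still matches stimulated parental cells. Don't judge the truncations' responsiveness from the knockout alone. To keep Ci full length with Cos2 present, use parental cells and block processing by mutating the PKA sites in any construct that retains them.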